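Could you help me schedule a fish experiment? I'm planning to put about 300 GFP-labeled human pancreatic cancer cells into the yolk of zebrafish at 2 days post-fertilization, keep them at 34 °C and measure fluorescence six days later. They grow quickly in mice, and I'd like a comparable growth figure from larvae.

Even vigorous cells can grow, stall or shrink in yolk, and labs see different outcomes. Start by comparing yolk with perivitelline grafts at 34 °C, imaging daily without presuming a peak. One endpoint can mislead: B16 melanoma in yolk at 31 °C expands for three days, then plunges. Dexamethasone prevents that plunge. It's unproven for your line, but try a tolerated dose against vehicle if yours falls similarly late. Report peak/initial and final/peak if burden peaks, and otherwise final/initial. If only the perivitelline grafts grow, switch sites.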